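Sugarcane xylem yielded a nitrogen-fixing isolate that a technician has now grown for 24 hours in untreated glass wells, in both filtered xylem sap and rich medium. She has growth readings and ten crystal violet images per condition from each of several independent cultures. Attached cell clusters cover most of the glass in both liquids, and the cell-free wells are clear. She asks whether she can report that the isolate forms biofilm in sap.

A bacterium contributes to stained coverage only if it stays attached when the well is rinsed. Low coverage therefore has two possible sources, which are scant growth and weak attachment. That ambiguity matters when a xylem organism coats glass in rich medium but leaves it almost empty in sap. The missing cellulose-rich wall may then be responsible, and a carboxymethyl cellulose–dopamine coating is worth testing.

Here the sap cultures already cover most of the glass. The cells have evidently held on, and the clear blanks exclude dye sticking to the well. There is no negative result for an unsuitable surface to explain, so the ordinary uncoated assay answers her question.

For each image, she should divide the stained area by the whole area. She should then average the fields within each culture, subtract the corresponding blank, and give the mean and spread across independent cultures alongside the growth readings. She can report that the isolate forms biofilm in sap, specifying bare glass, static conditions and 24 hours.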